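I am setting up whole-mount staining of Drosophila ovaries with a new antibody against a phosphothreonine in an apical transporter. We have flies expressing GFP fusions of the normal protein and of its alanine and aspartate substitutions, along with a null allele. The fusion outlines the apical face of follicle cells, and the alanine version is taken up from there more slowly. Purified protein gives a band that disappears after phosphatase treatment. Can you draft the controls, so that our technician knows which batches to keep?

Do not require the apical outline to stain in untreated wild type. GFP marks every copy, whereas the antibody sees only phosphorylated ones, and these may be short-lived travelers inside the cell. Your band shows that the antibody needs phosphate, but it cannot tell you where that phosphate occurs in an ovary.

1. Run wild-type, phosphatase-treated, alanine and aspartate proteins on one blot. If aspartate is recognized while the dephosphorylated and alanine lanes are faint or empty, try those flies as a positive. No phosphatase can remove that epitope, so it may stain where wild type does not. It proves detection only, and many antibodies ignore it.
2. Predict the location. Slow uptake of the alanine version points to a phosphorylated pool in the cell interior.
3. Trap that pool, which is the decisive step. Incubate live ovaries with vehicle or a recycling blocker before fixing. Brefeldin A at 10 µM for 30 minutes is a starting point borrowed from plants, so confirm that GFP accumulates internally, and change blockers if it does not. Measure antibody intensity and overlap with GFP separately for the apical surface and the interior.
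4. Treat the negatives identically. Use null tissue that also lacks any relatives sharing the epitope. Check the alanine flies too, since endogenous proteins can add signal.
5. Compare apical surfaces. If the aspartate version stains there and wild type does not, poor penetration is unlikely.
6. Derive cutoffs from these controls over several independent batches.

Once the controls behave this way, keep batches in which aspartate staining tracks GFP, treated wild type gains internal signal on GFP, and treated negatives do not. Discard batches in which an established positive fails or a negative looks positive.

This scheme rests on one antibody and overexpressed protein, so your pilot must confirm it. The drug might itself induce phosphorylation, and epitopes can be masked, so internal signal alone does not show that phosphorylation drives uptake.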